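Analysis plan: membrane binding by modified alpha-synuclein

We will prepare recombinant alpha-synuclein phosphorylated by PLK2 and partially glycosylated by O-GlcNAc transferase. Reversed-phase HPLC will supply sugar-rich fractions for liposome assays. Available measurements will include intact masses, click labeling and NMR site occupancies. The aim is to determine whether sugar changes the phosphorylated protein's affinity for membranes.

Enrichment will be tested before the reaction order is fixed. C8 enriches glycosylated S262A tau while unphosphorylated but, on limited evidence, gives no MALDI-detectable enrichment after phosphorylation. Synuclein may differ, so we will glycosylate phosphorylated and unphosphorylated portions identically and compare click signal per protein across their fractions. If both enrich, yield and site pattern will decide. If neither does, we will try another separation. If only unphosphorylated material enriches, we will glycosylate, enrich, recycle poor fractions, then phosphorylate, verifying individual sites against an unglycosylated control.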